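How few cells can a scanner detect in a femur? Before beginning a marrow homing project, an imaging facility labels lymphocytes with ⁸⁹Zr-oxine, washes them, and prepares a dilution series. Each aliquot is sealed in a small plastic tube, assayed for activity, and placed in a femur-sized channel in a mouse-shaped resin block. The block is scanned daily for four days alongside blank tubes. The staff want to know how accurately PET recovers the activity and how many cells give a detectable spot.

Use an ordinary calibration. Draw the same region around each tube, subtract the blank, and correct image and assay values to a common time using the 78.4-hour half-life. Divide image activity by assayed activity to obtain recovery. For each scan, find the lowest activity reliably distinguishable from the blanks, and divide it by the activity per loaded cell at that time. This gives the detection limit under these conditions.

In a living mouse, converting bone activity to cell number is less safe. Dying cells release ⁸⁹Zr, which travels in blood and accumulates in the skeleton, and controls can only show that this has happened. Such animals need deferoxamine from before injection until the last scan, which gets most released metal excreted and seems to spare the label in live cells. Deferiprone does that job better for ⁶⁸Ga.

Here the tubes are sealed. Any zirconium that leaves a cell stays within the measured region, with no circulation to carry it away and no bone to collect it. A chelator would change nothing, and the calibration can proceed as planned.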